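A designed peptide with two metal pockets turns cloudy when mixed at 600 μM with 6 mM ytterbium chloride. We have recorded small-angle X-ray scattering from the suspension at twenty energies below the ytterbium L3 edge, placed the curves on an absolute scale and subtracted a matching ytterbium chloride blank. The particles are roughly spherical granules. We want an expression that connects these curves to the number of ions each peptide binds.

First write the granule's metal density as two terms:

n_Yb = xn₁ + n₂.

Here n₁ counts peptide·Ybₓ complexes per volume and n₂ counts peptide-free YbCl₃. Salt accumulated inside granules survives blank subtraction, so a homogeneous sphere returns x + n₂/n₁, potentially ten times x.

Each solute's volume fraction, density and formula mass give nᵢ = φᵢdᵢN_A/Mᵢ. With water filling the remainder and Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³).

Near the edge, every ion adds f′ + if″. Taking the squared modulus gives

I = [Δρ² + 2f′Δρn_Yb + (f′² + f″²)n_Yb²]P,

where P = rₑ²N⟨V²F²⟩ describes lognormal spheres. Separate the three terms by their energy dependence, fit them together, and report x.

Because both solutes share P, scattering cannot uniquely divide the metal. Profile chi-squared against x within plausible density and fraction bounds, and state their influence. The salt phase is inferred from limited evidence, so check washed pellets by ICP-OES and ultraviolet absorbance, preferring that ratio when x is loose.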